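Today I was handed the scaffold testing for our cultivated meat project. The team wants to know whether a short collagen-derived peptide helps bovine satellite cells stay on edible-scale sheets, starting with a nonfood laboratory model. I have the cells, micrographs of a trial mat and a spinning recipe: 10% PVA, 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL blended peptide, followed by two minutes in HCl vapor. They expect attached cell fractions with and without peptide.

My instinct is to rinse off the acid, but what would hold the peptide in? The cure only stabilizes the fibers. Water or medium would draw the peptide out over a day, leaving me comparing two sets of effectively plain PVA. Loading more would not rescue that. I need strong base to be the first soak.

I will cure promptly, hold the mats dry under vacuum, and lower them directly into 1 M NaOH for 12 hours at room temperature. That calls for goggles and gloves. The blanks go through their own identical bath, since alkali alone might change how cells stick.

Only then will I wash, using medium until its pH stops departing from that of the fresh bottle. Mounting comes next, followed by 12 hours under UV and 6 hours in DMEM at 37 °C. I will seed eight-well plates with 60,000 cells in 500 µL per well. I also need an extract toxicity test, with any aldehyde quench scheduled after the NaOH.

Roughly four fifths of cells can stick loosely to plain PVA, so an undisturbed count would tell me little, as would proliferation. At four hours I will shake at 50 rpm for 10 minutes and count both attached and floating cells. A concentration series will set the loading. If binding is specific, 100 µg/mL soluble peptide should compete and its scrambled version should not. By day two I hope to see layers instead of clumps.

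I cannot assume that this peptide tolerates base or stays put. Alongside the cell assay, I will soak fluorescent-peptide mats in water or NaOH for 24 hours and read both mats and liquids, with matched standards and a dye-only alkali control. Treated mats then get a second day in water, where I expect little loss.

My report should say "retained," since covalent attachment is unproven. Cultures lasting weeks will need their own check.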